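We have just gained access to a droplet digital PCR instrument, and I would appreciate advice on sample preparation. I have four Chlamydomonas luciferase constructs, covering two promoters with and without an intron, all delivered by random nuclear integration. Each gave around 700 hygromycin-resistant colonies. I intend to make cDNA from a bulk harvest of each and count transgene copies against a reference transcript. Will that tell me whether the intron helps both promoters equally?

That depends on how many colonies express, which varies from under 5% to roughly 80% and is often a minority. Droplets count background templates too, so mostly silent harvests can compress mRNA ratios despite clear luciferase differences.

First measure luciferase in about 160 random clones from every construct. If positives are rare, prepare DNase-treated RNA from each construct's five strongest, after retesting. Report those ratios as top-clone comparisons, and state the percentage expressing separately.

This concern has limited, mixed support, so check that your counts exceed parental and no-reverse-transcriptase counts comfortably and follow luminescence.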